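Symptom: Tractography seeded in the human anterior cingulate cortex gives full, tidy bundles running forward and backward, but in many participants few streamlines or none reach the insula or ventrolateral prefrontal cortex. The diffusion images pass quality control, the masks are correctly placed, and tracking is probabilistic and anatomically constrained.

The cingulum, forceps minor and anterior thalamic radiation probably dominate the orientation distributions in deep frontal white matter, diverting streamlines that should cross laterally. If orientations there run mainly front to back, align participants and sample shared directions. Within that region only, divide each direction's amplitude in each voxel by its standard deviation across participants, which favors weak but consistent orientations. Track again with unchanged settings. Evidence is limited and multi-tissue deconvolution is untested, so check routes against macaque tracer anatomy, confirm that gains concentrate in these targets, and report both versions.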